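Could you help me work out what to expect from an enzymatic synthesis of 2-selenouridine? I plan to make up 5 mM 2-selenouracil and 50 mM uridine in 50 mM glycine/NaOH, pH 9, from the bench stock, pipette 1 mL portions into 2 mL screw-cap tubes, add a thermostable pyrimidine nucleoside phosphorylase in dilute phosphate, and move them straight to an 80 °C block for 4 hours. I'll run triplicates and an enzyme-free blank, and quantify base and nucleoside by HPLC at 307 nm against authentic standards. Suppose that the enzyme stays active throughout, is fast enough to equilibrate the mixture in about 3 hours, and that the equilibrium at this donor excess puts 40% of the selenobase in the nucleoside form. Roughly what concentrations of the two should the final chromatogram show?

Equilibrium alone would give 2 mM 2-selenouridine and 3 mM 2-selenouracil, but that assumes the selenium stays on the ring. Selenocarbonyl compounds oxidise readily, especially when deprotonated and hot, and you are planning 4 hours at pH 9 and 80 °C in air-saturated buffer without a reductant.

Capping the tubes will not protect them. The 1 mL headspace holds roughly 8 to 9 µmol of oxygen, against only 5 µmol of selenobase. Both base and nucleoside can oxidise and lose selenium, giving products that barely absorb at 307 nm and possibly a red or grey precipitate. The enzyme cannot reverse this, and the surviving compounds could still show a ratio near 40:60 that hides the loss.

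Use nitrogen-sparged buffer and a nitrogen headspace, add about 5 mM dithiothreitol, and consider a lower temperature. Check the summed concentrations, including those in the blank, against a time-zero sample.

As planned, expect substantially less than 2 mM nucleoside and 3 mM base, with the size of the shortfall needing to be measured.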